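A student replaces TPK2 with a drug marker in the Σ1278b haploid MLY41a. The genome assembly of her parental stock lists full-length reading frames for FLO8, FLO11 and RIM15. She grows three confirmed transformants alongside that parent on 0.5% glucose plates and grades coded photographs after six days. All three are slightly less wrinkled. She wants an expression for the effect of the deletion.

Write the approximate score as S = B − m − r − d − i, where B is baseline complexity and the losses come from being MATα, defective RIM15, the deletion, and the last two interacting. Subtracting a knockout from its parent cancels B, m and r, leaving d + i.

In MLY40α, whose RIM15 stop is nearly invisible alone, i dominates for tpk2Δ and inflates the difference. Here the parent is MLY41a with full-length RIM15, so i = 0. The ordinary comparison holds: d = S(parent) − S(knockout). She should report a slight reduction.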